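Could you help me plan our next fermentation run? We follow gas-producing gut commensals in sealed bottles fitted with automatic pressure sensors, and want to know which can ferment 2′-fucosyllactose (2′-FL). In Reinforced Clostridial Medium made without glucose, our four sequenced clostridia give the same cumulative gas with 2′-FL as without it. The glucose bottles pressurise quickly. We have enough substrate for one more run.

Most people would first add replicates to resolve a small pressure difference. That would only measure the same conditions more precisely. Your broth can conceal an ability to use 2′-FL even while supporting glucose fermentation, and this affects gas readings just as it does turbidity.

Before spending substrate, look for GH95 fucosidase genes. Prioritise strains whose enzyme has a signal peptide or which also encode a complete fucosyllactose transporter. GH95 with neither is no reason to blame the broth.

Divide the run between your present medium and yeast-Casitone medium, using 1% 2′-FL for 48 hours. Give each its own sugar-free, glucose, sterile and known-user bottles. Subtract background gas within each medium, since bicarbonate releases carbon dioxide as acids form.

Whatever the sensors show, measure organic acids and check residual 2′-FL, lactose and fucose by thin-layer chromatography. Sugar loss with extra fermentation in either medium identifies a user. Intact sugar in both, with consumption by the known user, means "use not detected". Support for this effect is confined to one species, so either outcome is plausible.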